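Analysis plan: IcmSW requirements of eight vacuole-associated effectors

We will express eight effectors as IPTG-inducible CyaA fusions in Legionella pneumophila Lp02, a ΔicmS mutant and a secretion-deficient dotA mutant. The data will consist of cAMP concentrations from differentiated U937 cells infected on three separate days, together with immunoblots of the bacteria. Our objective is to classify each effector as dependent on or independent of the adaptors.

Each cAMP value arises when a fusion made in broth passes through Dot/Icm and is activated inside a host cell. It thus reflects the amount of fusion, the condition of the apparatus and the effector's need for adaptors. A difference between strains isolates the last of these only if the first two are comparable.

Conventional post-exponential inocula do not meet that requirement. In stationary phase, the ΔicmS mutant loses some of its DotL coupling protein, whereas wild type keeps a constant supply. Export of independent effectors appears to decline as well, so even phase-matched inocula could yield false calls of dependence.

Sampling will be our main safeguard. We will define growth stages from our own curves, add IPTG in early exponential phase and harvest all strains after 2.5 hours, in late exponential phase. The apparatus is working at this point and DotL has yet to decline. Cultures that overshoot into stationary phase will be regrown. Infections will last 1 hour before cAMP is measured.

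Every run will include RalF, which does not need the adaptors, and SdeA, which does. A fusion will enter the analysis only when its blot shows equal abundance in wild type and ΔicmS.

For each fusion on each day, we will use the dotA reading as background and compute:

Relative export = (ΔicmS cAMP − background) / (wild-type cAMP − background).

We expect a value near one for RalF and a far smaller value for SdeA. A run with low RalF will produce no classifications until DotL levels, viability and strain identity have been investigated. In runs where both controls behave, effectors consistently near RalF will be reported as independent, and those far below it as dependent.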